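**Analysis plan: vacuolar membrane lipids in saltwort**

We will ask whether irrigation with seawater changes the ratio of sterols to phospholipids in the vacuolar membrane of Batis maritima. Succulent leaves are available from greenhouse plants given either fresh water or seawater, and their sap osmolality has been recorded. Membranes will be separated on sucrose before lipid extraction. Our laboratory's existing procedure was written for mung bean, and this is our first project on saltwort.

**Rationale.** Collection boundaries will be set from measured tonoplast density. The usual harvest above 22% sucrose could yield an unrepresentative minority of vesicles, because tonoplast in another succulent halophyte, Salicornia bigelovii, lies near 26–31%. This is an estimate for one species' shoots and cannot be assumed for Batis.

**Calibration.** Leaves from each treatment will be homogenized in buffer matched to their sap osmolality, with EDTA and magnesium held constant. Microsomes will undergo about 14 hours at 100,000 × g and 4°C on continuous 20–45% (w/w) sucrose. We will determine sucrose in twelve equal fractions by refractometry, then immunoblot equal volumes for V-ATPase, P-type H⁺-ATPase and PsbA.

**Decision rule.** Each fraction's V-ATPase signal will be divided by the sum across the gradient. Preparative steps will sit immediately on either side of the resulting peak, and lipids will be extracted from their interface. We will retain the light cut only if it captures most of the marker.

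**Reporting.** Recovery will accompany enrichment per milligram of protein. Endoplasmic reticulum and mitochondrial markers will also be reported, since deeper cuts risk including their lipids.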